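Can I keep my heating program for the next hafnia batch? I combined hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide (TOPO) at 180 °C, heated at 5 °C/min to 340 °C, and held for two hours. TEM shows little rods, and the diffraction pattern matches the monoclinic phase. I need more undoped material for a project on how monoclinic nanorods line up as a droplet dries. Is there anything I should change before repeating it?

Rods like yours probably arise because crystals nucleate during the climb from 200 to 340 °C, where growth along one axis is favored. That is a problem when someone needs tetragonal hafnia. They should instead drop the premixed solid precursors into TOPO already at 340–390 °C, which gives rounded tetragonal dots. Your project calls for monoclinic rods, however, and gradual heating reproducibly makes them. Keep the same ramp and two-hour hold, wash as before, and confirm the new batch by diffraction and TEM.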